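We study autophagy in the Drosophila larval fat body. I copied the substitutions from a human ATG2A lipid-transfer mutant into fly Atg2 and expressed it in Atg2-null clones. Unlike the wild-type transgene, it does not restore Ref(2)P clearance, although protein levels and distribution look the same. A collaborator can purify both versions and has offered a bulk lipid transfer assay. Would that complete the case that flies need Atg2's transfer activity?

Ask your collaborator to measure membrane tethering alongside transfer, using the two fly proteins. A protein that bridges liposomes poorly also moves less lipid between them, so a weak transfer signal would leave the cause undecided. Your imaging cannot fill the gap, as Atg2 might reach its first membrane and never engage the other.

For tethering, coat beads with membranes, add fluorescent liposomes and quantify capture across a range of protein concentrations. Pay most attention to the range below saturation, and omit protein from one sample to establish background sticking.

For transfer, keep lipids, vesicle sizes and partners matched. Put 2% each of NBD- and rhodamine-labelled lipid in the donors, and divide NBD fluorescence by its value after detergent.

You can argue that flies need transfer if the mutant captures liposomes normally yet fails to move lipid. If both activities fall, say that either could account for the Ref(2)P accumulation. That outcome would not make transfer dispensable. Evidence for tethering defects in ATG2A mutants is sparse and may not extend to flies, which is why your own protein needs testing.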